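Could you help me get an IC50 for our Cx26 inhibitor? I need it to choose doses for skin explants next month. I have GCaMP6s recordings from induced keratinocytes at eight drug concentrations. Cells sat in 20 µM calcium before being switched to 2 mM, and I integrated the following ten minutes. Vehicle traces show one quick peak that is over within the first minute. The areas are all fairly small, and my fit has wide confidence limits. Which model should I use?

Repeat the series with a 60 µM calcium preincubation before fitting anything. Your vehicle traces lack the delayed wave that normally provides most of the area. Dropping to 20 µM can abolish it despite favoring channel opening, and no model recovers that lost range. First confirm that vehicle gives a spike followed by a wave peaking at two to three minutes. Evidence for the threshold is thin, so check neighboring concentrations and keep whichever best distinguishes vehicle from full block. Then refit, remembering that area may track channel activity nonlinearly.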